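A killer yeast assay is supposed to reveal whether a lawn of another yeast responds to its neighbour. I read that clearing, death staining and colony counts can all be negative while the lawn cells respond by elongating. All three register only inhibition or death. My general note is that observations with one weakness in common can be unanimous and wrong.

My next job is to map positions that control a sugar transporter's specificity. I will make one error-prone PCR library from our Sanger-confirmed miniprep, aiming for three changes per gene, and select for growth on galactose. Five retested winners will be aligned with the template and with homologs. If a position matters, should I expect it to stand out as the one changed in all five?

It might, but five clones from one library also have a weakness in common. The yeast readouts share a blind spot, whereas my winners share ancestors, so my outside evidence must concern what they inherited.

A variant too rare to show in the template trace can take over the library before selection, probably during amplification or cloning. I can't predict whether mine will. If a neutral change starts in 90% of clones, though, the chance that all five winners carry it is 0.9^5, or 59%. Their other mutations would differ, and I would mark an irrelevant position on my map. A match to a homolog wouldn't settle it.

I will therefore reserve some library, plate it with selection for the plasmid alone, and sequence four random colonies. Any change they share with the winners is probable background. No position goes on the map until its substitution alters specificity in a clonally purified, verified parent.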